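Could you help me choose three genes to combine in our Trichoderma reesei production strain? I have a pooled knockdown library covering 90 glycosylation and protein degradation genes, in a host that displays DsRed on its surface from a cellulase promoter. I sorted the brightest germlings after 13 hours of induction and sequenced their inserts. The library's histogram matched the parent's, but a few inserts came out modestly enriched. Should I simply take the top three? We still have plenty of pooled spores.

That ranking could have you combining genes picked by noise. These pathways probably limit output only under heavy secretion, so germlings can hide improved clones. Regrow the pool and parent, induce on 2% microcrystalline cellulose for about 72 hours, and digest the mycelium into protoplasts, which fit the nozzle. Usable DsRed signal survives wall digestion. Keep them in 1 M sorbitol, sort those brighter than the parent, and expect about a third to regenerate. Evidence for this approach is limited, so choose genes from clones that beat a marker-matched parent in flask endoglucanase assays.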